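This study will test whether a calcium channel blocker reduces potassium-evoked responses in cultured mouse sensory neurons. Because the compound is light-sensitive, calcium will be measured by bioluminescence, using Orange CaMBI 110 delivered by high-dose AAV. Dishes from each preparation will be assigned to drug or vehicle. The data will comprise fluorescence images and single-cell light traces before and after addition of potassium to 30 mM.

Recording will be scheduled for day 4 after transduction, with staggered transductions supplying reserve sessions. Longer expression risks losing usable neurons, because the overexpressed sensor forms fluorescent puncta in cells that then emit little light and fail to respond. This can be widespread by day 5 and could be mistaken for channel block.

Evidence for that window is limited, so we will score puncta at high magnification each day from day 3. Recording will proceed when fluorescence is diffuse and an untreated sister dish brightens measurably on depolarization. Dim cultures may receive another day only if they remain diffuse. Largely punctate cultures will be replaced, using earlier imaging or a lower dose.

Drug and vehicle dishes will be recorded in the same session. A scorer blind to treatment and traces will exclude punctate cells, and we will report the excluded fraction for each group.

For retained cells, unstimulated frames will be fitted to B(t) = (B₀ − P)exp(−kt) + P, with initial level B₀, plateau P and decay rate k. We will compare peak L(t)/B(t) − 1 between treatments within preparations, where L is background-subtracted luminescence.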